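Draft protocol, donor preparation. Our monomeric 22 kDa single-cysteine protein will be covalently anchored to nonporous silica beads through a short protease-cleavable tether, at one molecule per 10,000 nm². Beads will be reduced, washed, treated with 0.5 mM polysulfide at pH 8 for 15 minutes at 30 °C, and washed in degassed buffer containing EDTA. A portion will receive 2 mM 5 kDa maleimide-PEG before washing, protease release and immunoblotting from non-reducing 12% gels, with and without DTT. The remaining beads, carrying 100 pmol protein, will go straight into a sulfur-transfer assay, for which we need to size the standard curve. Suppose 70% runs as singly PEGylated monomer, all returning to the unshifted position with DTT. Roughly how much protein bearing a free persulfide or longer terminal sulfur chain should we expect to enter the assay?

Let's start with what the shift means. An ordinary cysteine thiol reacts with maleimide to give a thioether, which DTT cannot cleave. A persulfide or longer terminal chain attaches the PEG through a sulfur-sulfur linkage, which DTT can cleave. Complete reversal therefore points to terminal sulfur on essentially all of the shifted 70%.

We might worry that the labeled portion captures a species that disappears from the unlabeled beads, since persulfides are often short-lived in solution. But much of that loss requires meeting another thiol or persulfide. Each of our proteins has one cysteine and sits roughly 100 nm from its neighbors, while being only a few nanometers across on a short tether. It has no internal partner and essentially cannot reach another, and contacts between beads involve very little of their surface. Washing removes soluble sulfur reactants, while degassing and EDTA limit oxidation. Going straight into the assay leaves little time for slower losses.

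Could the label mislead us? Leftover polysulfide could react with maleimide and generate other sulfur species, but nonporous beads wash efficiently, so that is an unlikely source of a 70% shift. Protein dimers could also run high and collapse with DTT, but the spacing prevents their formation on the beads, and the reactive chains are capped before release. Incomplete labeling would make our estimate low, although 2 mM reagent is ample for an accessible site. Unequal blotting of PEGylated and unmodified protein limits our precision without giving us grounds for a particular correction.

The straightforward reading holds, so we should expect about 70 pmol of the 100 pmol to enter the assay bearing a free persulfide or longer terminal chain. We can be fairly confident in that as a rough count of protein molecules. Because longer chains may deliver more than one sulfur each, we should size the curve around 70 pmol and let the upper standards extend to a few hundred.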